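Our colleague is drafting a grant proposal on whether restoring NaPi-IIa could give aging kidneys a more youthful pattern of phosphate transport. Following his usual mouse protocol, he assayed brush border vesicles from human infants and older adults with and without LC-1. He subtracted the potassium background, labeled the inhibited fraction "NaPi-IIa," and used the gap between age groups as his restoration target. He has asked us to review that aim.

The target needs remeasuring. LC-1 also shuts down NaPi-IIb and NaPi-IIc. They contribute almost nothing in mice, but in human vesicles they add roughly 20–40 percentage points to his "NaPi-IIa" fraction and could mask or distort an age difference. He should assay vehicle (V), the selective inhibitor BAY-767 (S) and LC-1 (P) in parallel, correcting each for potassium background. NaPi-IIa then accounts for (V − S)/V, NaPi-IIb/c for (S − P)/V, and non-SLC34 carriers for P/V. The aim should rest on the first fraction, compared across ages within each sex.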